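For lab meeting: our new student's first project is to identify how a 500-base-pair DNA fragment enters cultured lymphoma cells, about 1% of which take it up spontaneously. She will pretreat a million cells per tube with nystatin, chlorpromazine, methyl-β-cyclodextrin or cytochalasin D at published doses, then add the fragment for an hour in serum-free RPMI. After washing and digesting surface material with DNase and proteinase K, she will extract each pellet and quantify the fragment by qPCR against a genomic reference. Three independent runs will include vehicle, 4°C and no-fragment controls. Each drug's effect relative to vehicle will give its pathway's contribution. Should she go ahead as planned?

Let's start with what the qPCR counts, which is protected fragment averaged over the whole pellet. Surface DNA could swamp that, but the digestion and 4°C control address it. The no-fragment tube covers contamination, and the genomic reference corrects for pellet size. With about 10,000 cells taking up DNA per tube, sensitivity should be adequate.

Now we add the drugs. Nystatin forms pores in sterol-containing membranes, cyclodextrin extracts cholesterol, and chlorpromazine is an amphiphile whose toxic dose lies close to its useful one, especially without serum to bind it. Doses published for other conditions may therefore injure our cells. Since only 1% normally take up the fragment, making another 1% transiently leaky could rival the entire signal. DNase may clear DNA from cells that stay permeable, but it cannot reach inside those that reseal. Conversely, if a drug kills the rare competent cells, we lose the signal with almost no change in the genomic reference, which looks just like inhibition. None of our controls detects either effect, and three runs would simply reproduce it.

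Suppose the cells stay healthy. Can we then read each decrease as a pathway's share? Cholesterol extraction disturbs clathrin-mediated as well as raft-dependent uptake, and actin supports several routes, so the effects overlap and could sum to well over 100%. An unchanged signal is ambiguous too, because nothing shows that the drug blocked its target in this line.

As planned, she runs a serious risk of naming a pathway on the strength of toxicity or cross-inhibition, so we should start her on a pilot. She should titrate each drug in the same serum-free conditions, using flow cytometry to measure membrane damage, with an impermeant dye present throughout, and uptake of reference cargoes such as transferrin, cholera toxin B and dextran. Only doses that block the intended cargo without damage go into the qPCR experiment, which can then suggest candidate routes, though it cannot apportion uptake among them.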